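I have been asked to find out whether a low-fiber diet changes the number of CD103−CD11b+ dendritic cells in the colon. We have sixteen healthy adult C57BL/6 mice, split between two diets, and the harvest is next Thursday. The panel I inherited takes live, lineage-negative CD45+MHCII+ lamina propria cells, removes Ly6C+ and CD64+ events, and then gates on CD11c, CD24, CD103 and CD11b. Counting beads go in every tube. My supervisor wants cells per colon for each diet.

If I ran this panel unchanged, I would count some macrophages as dendritic cells (DCs). Roughly 30% of that colonic gate is CD14+, a mixture of CD26+ DCs and CD26− atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. A change in those macrophages could look like a dietary effect on DCs. Dumping CD14 would be wrong too, since real DCs would go with them.

So I need CD14 and CD26, each in its own channel. Within the final gate I will plot one against the other, setting boundaries with staining controls, CD103+ DCs (CD14−CD26+) and conventional macrophages (CD14+CD26−). Both CD26+ populations count as DCs, and I will list the CD14+CD26− macrophages separately.

Recovered DCs equal the parent gate count multiplied by the fraction in the two DC gates. I must measure that fraction in every mouse, because a flat 30% deduction would remove DCs and conceal differences between animals. I will also take matching lengths of colon, since these subsets vary by region.

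The lineage assignments come from one laboratory and are provisional, so I will check that sorted DCs ingest zymosan only weakly.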